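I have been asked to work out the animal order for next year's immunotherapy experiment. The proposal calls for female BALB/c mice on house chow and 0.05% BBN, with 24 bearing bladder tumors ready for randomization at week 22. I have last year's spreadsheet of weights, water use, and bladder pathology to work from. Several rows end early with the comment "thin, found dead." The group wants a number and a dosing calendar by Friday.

Rows like these arise when BBN produces cancer above the bladder and only the bladder goes to pathology. In BALB/c females on chow, I should expect carcinoma of the renal pelvis or ureter in roughly 85% of evaluable mice by weeks 17–20, and bladder cancer in a fifth at best. Invasive upper tract disease is my leading explanation for those deaths. Obstruction or kidney failure might be the mechanism, but that is unproven.

Simply padding the order would buy more mice with the wrong cancer. So I first need the group to choose. For bladder cancer, I will order C57BL/6 males. If they keep BALB/c females, this becomes an upper tract experiment.

In that case, week 22 is too late. Treatment should finish near week 17. Invasion can begin by about two months, so checks for weight loss, hunching, and hematuria must start in month one. Allowing for the loss of a third, I need 24 ÷ (0.85 × 2/3), or about 43 mice, plus untreated controls. The opposite kidney cannot serve as normal tissue, because it also carries DNA damage.

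Next I will ask whether any carcasses were saved. From those, and from every future mouse, I want both kidneys, both full ureters, and the bladder sectioned, even if they look healthy, since tumors are often on one side only. If the thin mice lack invasive upper tract tumors, or their drinking fell, I must look for other causes.

I will tally bladder cancer separately. Upper tract cases are left positives plus right positives minus bilateral cases, and I divide by the number examined. Then I will add unexamined deaths to the denominator, counting them first as negative and then as positive, to get a range.

The order must also specify the chow. A purified, alanine-free diet can shift disease toward the bladder, though the responsible ingredient is unknown.

My planning rates have a narrow evidence base, so Friday's number stays provisional until we pilot our own supplier and feed.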